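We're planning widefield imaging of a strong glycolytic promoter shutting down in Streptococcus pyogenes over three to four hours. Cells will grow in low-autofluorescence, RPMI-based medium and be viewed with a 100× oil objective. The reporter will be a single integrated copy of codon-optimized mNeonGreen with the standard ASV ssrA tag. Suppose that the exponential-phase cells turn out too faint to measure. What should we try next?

**Best answer:** Most people would blame a glowing broth, but your defined medium already deals with that.

Look instead at the part of the design whose purpose is to get rid of signal. Anything that erases the past quickly is also erasing the present, so it reduces what you can detect before the event of interest begins. When its strength was chosen in another organism, you have no guarantee that enough will remain.

Here that part is the ASV tag. It is a reasonable middle choice in E. coli, but in S. pyogenes it leaves single-copy mNeonGreen almost invisible by widefield. Its decay rate would suggest about two-thirds of untagged brightness with hourly doubling, and the shortfall has no known explanation. Faint cells could easily persuade you to abandon a perfectly good promoter.

Change the tag first. Use the full S. pyogenes ssrA sequence with LDD as its last three residues, which you can introduce by PCR. You may know LDD as a non-degradable control, but in this species it is only slightly dimmer than untagged protein and does decay usefully. Compare it with untagged and promoterless strains at the same site, beginning at about 300 ms. If your strain is susceptible, add 100 µg/mL spectinomycin to growing cells alongside a water control. Expect a loss of about a fifth at one hour and half at three, with the cells still visible.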